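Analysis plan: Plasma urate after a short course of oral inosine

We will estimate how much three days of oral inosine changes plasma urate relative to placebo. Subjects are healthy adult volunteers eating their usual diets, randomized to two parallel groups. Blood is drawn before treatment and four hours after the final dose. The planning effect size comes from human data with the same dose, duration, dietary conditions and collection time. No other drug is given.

We considered whether the expected rise needs a separate induction pilot. That need arises in mice, whose uricase keeps destroying urate if it is incompletely blocked. In chow-fed ICR mice, gavaging oxonic acid at 1.5 g/kg twice daily for up to three days may produce no detectable increase at four hours, and including inosine achieves only around 120 µM. Kunming mice can respond to the inhibitor alone at 250 mg/kg daily for a week, with renal injury. Findings vary among laboratories, so anyone adapting this plan to mice should test the regimen and timing locally instead of scaling injected doses.

Our subjects are human and have no functional uricase. Incomplete inhibition cannot arise, and the planning data match our design. We will therefore retain the effect size and use the standard analysis.

We will fit the linear model: final urate = intercept + b × treatment + c × baseline urate + error. Treatment is coded as one for inosine and zero for placebo. We will analyze participants as randomized, inspect residuals and report b with its 95% confidence interval.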